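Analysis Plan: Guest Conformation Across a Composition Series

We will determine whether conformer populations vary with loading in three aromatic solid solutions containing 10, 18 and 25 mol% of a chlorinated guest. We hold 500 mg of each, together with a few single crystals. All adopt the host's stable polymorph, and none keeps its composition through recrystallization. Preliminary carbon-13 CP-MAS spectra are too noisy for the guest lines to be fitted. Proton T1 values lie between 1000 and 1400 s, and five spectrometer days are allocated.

Each sample will be ball-milled dry with 1.6 mol% anhydrous CuCl2, at 30 Hz for 30 minutes, before NMR. This can take proton T1 down to the order of one second while conserving the polymorph. Untreated powders would yield only about sixty scans daily, and matching the potential thirtyfold sensitivity gain by averaging would take years. Light grinding without an additive cannot be relied upon to close that gap.

Before treatment, we will archive 300 mg of each powder and obtain reference diffractograms. The dopant mass will be m × (134.45/M) × 0.016/0.984, where m is the portion's mass and M is that composition's mean molar mass.

A milled portion will be accepted only if diffraction shows no additional phase, no amorphous halo and no movement of the peaks, whose positions report guest content. A rejected portion will be replaced with archived material milled less energetically.

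Saturation recovery will use logarithmically spaced delays centred on 1 s and covering 0.01–30 s. Extra points at 300 and 1500 s will test for material that escaped doping. Persistent slow recovery will prompt further milling or a higher loading, after which diffraction and linewidths will be reassessed.

The recycle delay will be 1.3 times each measured T1. We will budget 13 hours per sample, enough for about 36,000 scans if T1 reaches 1 s. Populations will come from deconvolution of the guest resonances.

Because an unaltered diffractogram does not guarantee unaltered populations, we will compare the fits with occupancies refined from the undoped crystals, noting any difference in measurement temperature. A trend smaller than the disagreement between methods will be reported as unresolved.

The conditions are provisional, having been neither optimized nor shown to be general. We will abandon them if our compounds react with copper or keep amorphizing. This design will not distinguish the contribution of copper from that of milling.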